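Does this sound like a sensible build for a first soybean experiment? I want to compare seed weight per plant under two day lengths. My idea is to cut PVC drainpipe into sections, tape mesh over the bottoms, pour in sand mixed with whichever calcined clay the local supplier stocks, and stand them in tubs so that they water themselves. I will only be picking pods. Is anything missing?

You are missing a polyethylene sleeve inside each pipe. People treat these as an aid to root removal, but they affect growth too. Soybean that draws its water up through sand and calcined clay ends up stunted, with shallow roots, in unlined PVC, conceivably through some interaction between root and pipe. In sleeved columns it remains healthy and produces seed. As drawn, your build risks poor plants under both day lengths.

Feed the tubing down the pipe, leave its lower end unsealed above the mesh, and then fill.

Be choosy at the supplier as well. With Turface in the sand, water rises well, but plants in this setup get brown, dead spots on the leaves and often never reach maturity. Ask for Safe-T-Sorb and use it at 40% by volume with 60% granitic sand. Raise a full generation in any other brand before committing to it.

Your particular drainpipe could turn out to be harmless. Accept that only if about five bare and five sleeved columns, randomly placed with identical fertilizer and ample water, clearly match in shoot mass, root depth and leaf health at maturity. Otherwise, line the lot.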